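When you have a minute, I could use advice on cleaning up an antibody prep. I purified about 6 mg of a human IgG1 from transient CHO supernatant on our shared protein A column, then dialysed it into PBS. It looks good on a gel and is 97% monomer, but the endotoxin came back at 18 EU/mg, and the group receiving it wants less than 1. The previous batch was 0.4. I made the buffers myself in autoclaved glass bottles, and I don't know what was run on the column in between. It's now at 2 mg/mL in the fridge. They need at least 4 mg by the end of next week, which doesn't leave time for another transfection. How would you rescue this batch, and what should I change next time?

I'd use a high-capacity endotoxin removal spin column, such as Pierce's polylysine resin. Recovery is usually 85% or better, so you should have room for two passes.

Regenerate a 0.5 to 1 mL column with NaOH as directed, rinse, and equilibrate in endotoxin-free buffer at neutral pH with about 150 mM NaCl. Mix your 3 mL with the resin for an hour, collect into pyrogen-free tubes, and keep a small rinse separately to recover more antibody. Recheck concentration, monomer and endotoxin, including a spike recovery control. Don't return it to your old PBS.

If it's still high, bind it to fresh protein A, wash with 20 column volumes of 0.5 M arginine at neutral pH, then PBS, and elute, neutralize and desalt using clean buffers. Start now to leave time for this. Triton X-114 extraction also works, but residual detergent can upset cell assays.

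The shared column is the likeliest source, followed by your buffers and dialysis setup, since autoclaving doesn't reliably destroy endotoxin. Testing your buffers alongside a neutralized blank column elution should tell you which.

Next time, keep a dedicated alkali-stable column and sanitize it with 0.1 to 0.5 M NaOH for 15 minutes, cleaning the system lines too. Use endotoxin-free water and plasticware, or bake glass at 250°C for at least 30 minutes.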